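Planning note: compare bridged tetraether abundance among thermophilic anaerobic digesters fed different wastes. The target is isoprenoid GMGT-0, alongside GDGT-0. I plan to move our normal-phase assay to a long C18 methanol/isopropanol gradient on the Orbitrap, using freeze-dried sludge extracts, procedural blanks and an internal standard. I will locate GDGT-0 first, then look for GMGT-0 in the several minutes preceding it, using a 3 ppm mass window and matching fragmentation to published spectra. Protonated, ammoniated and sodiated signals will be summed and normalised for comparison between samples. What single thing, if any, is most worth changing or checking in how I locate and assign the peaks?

We can start with what the mass tells us. GMGT-0 has two fewer hydrogens than GDGT-0, putting its protonated ion near m/z 1300.307. A cyclopentane ring also removes two hydrogens, so GDGT-1 has exactly the same formula, and it is plausible in thermophilic sludge. Neither a 3 ppm window nor agreement among three adducts separates them, which leaves retention and fragmentation.

Are we looking in the right place? Bridged tetraethers elute after their unbridged counterparts in normal phase. On C18 we expect GMGT-0 ahead of GDGT-0, although that rests on recalled behaviour and the gap will depend on the gradient. The proposed window is sensible, and with full-scan data we can widen it afterwards at no cost. Blanks cover contamination, while summing adducts reduces the effect of varying sodium levels between wastes.

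That leaves the risk of calling GDGT-1 our target, which the planned fragmentation match addresses. An ordinary GDGT can shed one biphytanyl chain, giving ions near m/z 743 for GDGT-0, and 741 and 743 for GDGT-1. In GMGT-0 the chains are covalently joined, so that route is largely closed and we mainly see small losses of water and glycerol-derived pieces. However, GDGT-1 gives those small losses too. The distinction therefore rests mostly on missing ions, and a weak or gently fragmented GDGT-1 spectrum could resemble a published GMGT-0 spectrum acquired under other conditions. Since we already locate GDGT-0, we have a control for this in every run.

The search strategy can stand, with a modest risk of misassigning weak peaks. The one check worth making is that the absence of chain loss is meaningful: using the same adduct and collision energy, we should see it clearly from GDGT-0 at a precursor intensity comparable to the candidate's, for example on the flank of its peak.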